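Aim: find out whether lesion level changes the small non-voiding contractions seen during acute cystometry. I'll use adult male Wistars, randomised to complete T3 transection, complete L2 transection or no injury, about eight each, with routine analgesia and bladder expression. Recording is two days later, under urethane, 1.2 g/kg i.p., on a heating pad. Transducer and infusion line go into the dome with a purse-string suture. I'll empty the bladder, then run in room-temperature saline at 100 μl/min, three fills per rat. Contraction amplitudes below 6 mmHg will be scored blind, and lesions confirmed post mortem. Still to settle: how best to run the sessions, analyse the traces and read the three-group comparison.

Two days after transection, both injured groups should have largely areflexic bladders that fill until they leak, while uninjured rats should still void. Small contractions during filling arise mainly in the bladder wall and are modulated by its nerves. Both lesions separate the L6–S1 parasympathetic centre from the brainstem. T3 leaves its spinal connections with the thoracolumbar sympathetic outflow intact, whereas L2 interrupts them and may damage part of that outflow.

Could urethane create the group difference? It dampens some bladder reflexes, but at this dose it generally preserves voiding in intact rats and leaves muscle-driven activity running. All groups get the same dose, and the key comparison is between two groups already lacking brainstem control. It is a suitable anaesthetic here, and I'll report the findings as obtained under it.

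For the sessions, I'll mix groups across days, keep the interval from injection to recording constant, and hold core temperature near 37 °C. I'll zero the transducer at bladder level, check for leaks, and use the same emptying and rest period before each fill. Each fill ends at voiding, leakage or a preset pressure limit.

For analysis, I'll fix the smoothing and minimum peak size beforehand, measure amplitude from the local baseline, and exclude voids and movement artefacts. I'll compare over a filling range that all groups reach, recording frequency and baseline pressure too. The three fills will be averaged to one value per rat, followed by one-way ANOVA with Tukey comparisons and confidence intervals.

If T3 and L2 differ, lesion level matters, plausibly through the sympathetic pathways. If both differ similarly from uninjured rats, that points to an effect of injury common to both levels. If all three are alike, there is no evidence of an effect at two days, although eight rats per group could miss a modest one.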